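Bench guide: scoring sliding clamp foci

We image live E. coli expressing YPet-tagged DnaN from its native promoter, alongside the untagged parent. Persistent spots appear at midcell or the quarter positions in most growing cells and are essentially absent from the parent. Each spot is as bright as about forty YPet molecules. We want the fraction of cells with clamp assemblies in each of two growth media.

Free fluorescent protein can mimic binding when the spots being counted are faint, near the level of one or a few molecules. How often varies between labs and has to be checked locally for such work. These spots hold dozens of fluorophores, far beyond that faint background, and DnaN is an established replisome component. Ordinary counting is appropriate.

1. Grow both cultures to steady exponential phase, because growth stage affects how many cells are replicating.
2. Use identical illumination and exposure throughout, so that intensities are comparable.
3. Image the untagged parent in each medium, since autofluorescence can change with the medium.
4. Set one threshold well above noise and single-molecule brightness but below the clamp spots. Inspect the intensity histogram to confirm that it separates them cleanly.
5. Divide the number of cells with a qualifying spot by the number examined. This directly gives the fraction with visible clamp assemblies.
6. Repeat with independent cultures and report the mean and spread, so that the difference between media can be judged against daily variation.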